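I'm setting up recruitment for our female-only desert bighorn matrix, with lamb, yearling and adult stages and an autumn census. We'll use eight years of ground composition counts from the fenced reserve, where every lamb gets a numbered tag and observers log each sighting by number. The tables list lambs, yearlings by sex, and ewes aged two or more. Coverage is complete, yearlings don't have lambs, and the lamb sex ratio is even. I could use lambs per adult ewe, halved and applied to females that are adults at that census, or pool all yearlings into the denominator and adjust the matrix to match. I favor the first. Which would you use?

The usual reason to pool yearlings with adult ewes is that observers have trouble telling them apart at a distance. Yearling females get counted as adults, and young males can be mistaken for ewes, so an apparently adult-only denominator may contain nonbreeders. In your reserve, every lamb is tagged and sightings are logged by number, so each yearling's age is known from its record. Complete coverage also removes the concern that ewes with lambs are more or less visible than other ewes, and the fence limits movement into or out of the counted population.

Since yearlings don't have lambs, lambs per ewe aged two or more assigns reproduction to the animals that produce it. Halving is justified by the even sex ratio. Pooling could be made to reproduce the observed lamb totals, but the resulting rate would depend on the proportion of yearlings, including males if all are pooled. A strong cohort would then depress apparent recruitment the next year without any change in ewe performance. That would be a cost with no compensating gain in classification accuracy.

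Timing could matter, because an autumn ratio already includes lamb mortality between birth and the count, and its denominator consists of ewes alive at that count. Your wording handles this by applying the ratio to females that are adults at the same census. In projecting from one autumn to the next, those females are the surviving adults plus the surviving yearlings that have just turned two. The top-row entries are thus half the ratio times adult survival and half the ratio times yearling survival, with no additional term for early lamb survival. Two-year-olds may be less productive than older ewes, but they are already in your denominator, so the ratio is the appropriate average for the adult stage you have defined.

I would use your first option, lambs per adult ewe, halved and applied to the females that are adults at that census.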